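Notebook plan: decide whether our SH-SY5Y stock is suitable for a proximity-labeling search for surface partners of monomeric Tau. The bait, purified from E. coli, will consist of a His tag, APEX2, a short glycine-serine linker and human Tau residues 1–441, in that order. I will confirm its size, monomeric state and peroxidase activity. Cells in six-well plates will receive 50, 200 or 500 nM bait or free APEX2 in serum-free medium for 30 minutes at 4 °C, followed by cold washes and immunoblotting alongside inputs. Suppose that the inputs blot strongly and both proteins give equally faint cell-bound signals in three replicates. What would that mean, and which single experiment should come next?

Equally faint lanes would tempt me to blame the cells, but I would get the same blot if the bait could not bind or if bound protein disappeared before lysis. Strong inputs show that the antibody and transfer work, although a small retained fraction could still be near the detection limit. Three replicates make a handling accident unlikely while leaving any systematic fault intact.

The conditions seem reasonable. Cold suppresses uptake but should permit Tau to bind surface heparan sulfate, serum competitors are absent, and 500 nM is a respectable upper dose. Weak interactions could wash away, so I cannot exclude that entirely. Trypsin would strip surface protein, but lysing directly in the well avoids that loss.

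The bait is the largest untested assumption. Size, monomeric state and peroxidase activity show that I have an intact protein with working APEX2, and none shows that its Tau still binds cells. Placing the enzyme at the N terminus keeps it far in sequence from the basic repeats, but Tau is flexible and makes long-range contacts. A folded domain of about 27 kDa on a short linker could alter those contacts or the electrostatics of binding. Free APEX2 measures background and cannot reveal such a defect.

Trying another cell line with the same unvalidated bait could simply give me another ambiguous blank. Unfused Tau on my own stock tests the assumption directly. If it binds while the fusion does not, the construct is responsible. If both fail, suspicion moves to the cells or the wash assay.

I would read the result as no detectable Tau-dependent binding by this fusion, with the stock's suitability still undecided. Interference from the fusion is a real but unproven risk. Next I will compare unfused monomeric Tau 1–441 with the bait at matched molar concentrations on the same stock, lysing in the wells and blotting with one anti-Tau antibody alongside inputs.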